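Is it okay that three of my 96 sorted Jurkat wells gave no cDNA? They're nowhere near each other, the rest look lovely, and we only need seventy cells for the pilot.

Yes, that's fine. You have cDNA in 93 of 96 wells, or about 97%, which is a very good result for a single-cell sort. A few scattered blanks usually mean that a droplet missed the lysis buffer or a cell was dying, and they need no troubleshooting.

To carry on with the pilot:

1. Mark the three wells as failed on your plate map and leave them out, unless processing the whole plate is easier.
2. Take all 93 forward if the budget allows. A few more usually drop out at sequencing quality control, and you have 23 to spare. If cost matters, about 80 should be enough.
3. If you take a subset, choose among the good wells without favouring the highest yields, since that can select for larger cells or those later in the cell cycle.

Keep the leftover cDNA well sealed at minus 20°C, so you can remake any weak library without sorting again.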